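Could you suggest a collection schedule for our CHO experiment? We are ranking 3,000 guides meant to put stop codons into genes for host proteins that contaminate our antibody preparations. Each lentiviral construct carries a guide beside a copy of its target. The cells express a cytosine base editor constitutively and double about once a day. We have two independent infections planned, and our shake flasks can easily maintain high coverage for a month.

The usual choice is one late harvest, since edits never revert. But the edited share can shrink if low-activity cells multiply faster, so after about three weeks even large flasks may give lower, less reproducible values.

Build your schedule around days 10, 14 and 17. That timing is unverified in CHO, so add days 3, 6, 21 and 27. Find the stretch where editing is near its highest and both infections and adjacent days agree, dropping later samples if either measure slips. Across that stretch, calculate summed edited reads over summed total reads, separately for each infection, guide and position.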